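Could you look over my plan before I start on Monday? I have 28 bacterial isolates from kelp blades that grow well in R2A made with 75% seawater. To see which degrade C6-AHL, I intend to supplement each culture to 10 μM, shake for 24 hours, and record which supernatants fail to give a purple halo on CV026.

Change the liquid used for the AHL step. Seawater R2A can abolish the halo without cells, so all 28 isolates could falsely look like degraders. Grow them in it as planned, then pellet 0.5 mL, remove all the medium, and wash once with phosphate-buffered saline (PBS). Resuspend in 0.5 mL of PBS containing 10 μM C6-AHL and shake at 30°C for up to 24 hours. Incubate cell-free PBS with AHL alongside, and trust a missing halo only when that control turns CV026 clearly purple and the sample's pH is below 7.5.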